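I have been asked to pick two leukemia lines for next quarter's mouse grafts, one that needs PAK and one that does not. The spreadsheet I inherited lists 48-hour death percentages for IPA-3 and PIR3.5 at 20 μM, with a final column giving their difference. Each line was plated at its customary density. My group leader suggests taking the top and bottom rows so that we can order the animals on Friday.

Death under PIR3.5 varies by line and can greatly exceed death under IPA-3, as it can in HL-60. My bottom row might therefore just be the line most vulnerable to the control, and it could still need PAK. This toxicity is poorly characterized, so I have to check our own stocks.

I will replate the candidates at one density with vehicle and 5, 10 and 20 μM of each compound for 48 hours. Wherever PIR3.5 kills appreciably, I will note it, strike out the difference and draw no conclusion about IPA-3's mechanism.

A survivor could also be underexposed, especially if it was crowded. I will take unstained cells at one hour and read IPA-3 fluorescence on the cytometer, with 405 nm excitation and 450 nm emission. The increase over the untreated mean, divided by diameter cubed, gives me relative concentration.

My final pair must show comparable phospho-PAK loss under an unrelated inhibitor or depletion, with one line dying and the other surviving. I will ask to hold the animal order until then.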